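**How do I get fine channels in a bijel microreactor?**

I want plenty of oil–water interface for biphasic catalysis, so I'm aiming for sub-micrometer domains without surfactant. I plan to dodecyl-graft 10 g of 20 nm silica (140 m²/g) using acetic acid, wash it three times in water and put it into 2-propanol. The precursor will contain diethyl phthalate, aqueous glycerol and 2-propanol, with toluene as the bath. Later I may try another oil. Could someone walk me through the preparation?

**Best answer**

Your plan needs one more step between the water and the alcohol. The washed particles will be at about pH 3, and at 13% grafting that gives domains up to around 10 µm. Taking them to pH 8 first makes the domains about tenfold smaller. The leading explanation is that they carry more negative charge into the alcohol, although sodium ions, neutralized acid or dispersed aggregates might be responsible instead.

1. Find the moles of silane from target fraction × mass × specific area × silanol density / Avogadro's number. For your 10 g, at 4 silanols/nm² and 13%, that is 1.2 mmol.
2. Graft at 70 °C in ethanol, water and acetic acid, and do your three washes.
3. Stir in 0.1 M NaOH until the aqueous dispersion reads pH 8. If you choose 17% grafting, aim for pH 7, but that value leaves a coarse center at 13%. Take care with the last drops, as silica dissolves past pH 10.
4. Do two rounds of centrifuging and redispersing in 2-propanol, finishing with 30–40 wt% solids.
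5. Make a precursor with 16 wt% particles. By volume, the liquids should be 43.4% 2-propanol, 20.8% diethyl phthalate and 35.9% aqueous glycerol (30 wt%). Extrude it into toluene.
6. Move a few fibers, just for imaging, into hexane with 5 vol% pentanol, saturated with Nile Red and cetyltrimethylammonium bromide. Hexane alone can break them up.
7. Take confocal measurements from the axis outward, because the rim can flatter the fiber. You will still see aligned water cavities within the fine network.

Don't let similar contact angles on dried films talk you out of step 3, since they are nearly blind to this change.

When you switch oils, compare small unadjusted, pH 7 and pH 8 portions before scaling up. For your present liquids, go with 13% and pH 8.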